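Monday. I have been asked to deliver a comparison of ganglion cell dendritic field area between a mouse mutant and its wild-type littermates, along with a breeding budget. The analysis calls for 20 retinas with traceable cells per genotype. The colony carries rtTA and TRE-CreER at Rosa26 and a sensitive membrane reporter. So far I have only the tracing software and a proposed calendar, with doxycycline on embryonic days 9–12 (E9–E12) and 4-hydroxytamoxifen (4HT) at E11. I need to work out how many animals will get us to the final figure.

I should bring doxycycline forward to E3 and pilot that schedule before budgeting. The comparison depends on having cells to trace, and an E9 start would probably provide almost none. A dormant Tet promoter can lose inducibility, likely through epigenetic silencing, and for this driver the cutoff is around E5. Neither more 4HT nor a bigger colony is a remedy. I want E2–E4, because dosing from conception would let some cells recombine without the injection.

My order of work will be this.

1. I will record plugs and date treatment from them, since a visibly pregnant female is already too far along.
2. I will use 1 mg/mL doxycycline in drinking water from E3 to E12 as a first guess.
3. With that held constant, I will test several 4HT doses, each as one intraperitoneal injection at E11.
4. I will add doxycycline-only litters for background, and positive controls given doxycycline from conception plus 4HT.
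5. I will grade retinas as blank, sparse (1–50 cells), or denser, then pick the condition with the most traceable retinas.
6. I will budget at least N/p retinas per genotype over several litters, with N the target and p the usable fraction in the pilot. If p is 0.4, that means 20/0.4 = 50 each. About a third could be blank even under good conditions.

If nothing labels, I will audit the doxycycline start dates before touching the 4HT dose, remembering that early starts can fail too. If background appears, I will use less doxycycline or begin at E4.

Before measuring areas, I will map the cells. A patch could descend from an early clone that stayed inducible, so I cannot assume it marks one recombination event.

The evidence for the window is coarse, and the mechanism is unproven. One E9 pilot group will let me check the timing in our colony, and any reporter change will mean recalibrating.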